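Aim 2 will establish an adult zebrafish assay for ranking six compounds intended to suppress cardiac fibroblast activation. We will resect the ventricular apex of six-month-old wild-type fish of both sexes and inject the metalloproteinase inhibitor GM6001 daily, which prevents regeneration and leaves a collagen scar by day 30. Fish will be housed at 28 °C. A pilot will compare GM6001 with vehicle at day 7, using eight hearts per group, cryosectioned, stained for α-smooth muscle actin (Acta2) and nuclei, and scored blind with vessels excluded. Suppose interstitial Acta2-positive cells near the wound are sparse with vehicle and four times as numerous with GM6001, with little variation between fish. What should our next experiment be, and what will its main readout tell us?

A fourfold difference with little variation looks like a useful screening window. Blind scoring makes observer bias unlikely, eight hearts per group is reasonable for an effect that large, and excluding vessels removes most smooth muscle. The temperature is standard, and using both sexes has evidently added little noise.

But consider what was counted. Acta2 earns its reputation as a myofibroblast marker in mammalian scars, where positive cells outside vessels are usually activated fibroblasts. An injured zebrafish ventricle contains another plausible source. Cardiomyocytes beside the wound dedifferentiate, loosen their sarcomeres and switch on immature genes, which can include smooth muscle actin. With only Acta2 and nuclei stained, such cells could pass for interstitial fibroblasts.

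Does GM6001 settle the matter? It produces a scar, so more activated fibroblasts would make sense. Yet it also prevents regeneration, and cardiomyocytes stalled at the wound edge could give the same increase just as reproducibly. Collagen at day 30 cannot identify cells at day 7, especially because inhibiting metalloproteinases can preserve collagen simply by slowing its breakdown.

This matters directly for your ranking. If the count mainly reflects altered muscle cells, your best compound might be one that suppresses their regenerative response, while a true fibroblast inhibitor appears inactive. More fish or a dose series would only measure that ambiguous signal more precisely.

The next experiment should therefore identify the cells before any compounds are tested. On spare day 7 sections from both groups, combine Acta2 staining with detection of col1a2 transcripts for fibroblasts and myl7 transcripts for cardiomyocytes. Use confocal stacks so that overlapping neighbours are not scored as one cell. The main readout is the share of the extra Acta2-positive cells that carry col1a2 and lack myl7, and screening should proceed only if they account for most of the increase. I am unsure which population will dominate, but confident that the pilot alone cannot show that you are measuring fibroblast activation.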